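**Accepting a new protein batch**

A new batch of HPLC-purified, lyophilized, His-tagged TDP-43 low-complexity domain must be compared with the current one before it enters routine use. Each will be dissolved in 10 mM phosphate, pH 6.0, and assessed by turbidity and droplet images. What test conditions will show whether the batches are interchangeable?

**Test condition.** Compare the batches at about 40 μM, imaging after 5 min at 25 °C. Expect droplets a few micrometers wide that merge.

**Why a stronger sample misleads.** In this preparation, 100 μM gives submicrometer droplets that do not fuse. At 200 μM, turbidity drops to roughly that of 20 μM. A sound batch can therefore look inactive, and equal readings can conceal very different concentrations.

**If a batch looks clear or does not fuse.** Confirm its concentration and image a more dilute sample before adding powder. Dilution from 200 to 100 μM brings more and larger droplets within a couple of minutes.

**If the batches disagree.** Measure the final pH of both with a microelectrode. Leftover purification acid might affect droplet formation, although it has not been shown to cause the concentration effect. If the readings differ, remake the samples at the same pH and image them at equal ages.

**Decision.** Pass the new batch on this test when its droplet size and fusion match those of the current batch at 40 μM.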